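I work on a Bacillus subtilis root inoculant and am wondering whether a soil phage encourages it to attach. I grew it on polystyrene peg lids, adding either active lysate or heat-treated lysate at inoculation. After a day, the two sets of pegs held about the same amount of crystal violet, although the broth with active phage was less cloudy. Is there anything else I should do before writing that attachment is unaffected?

Yes, you should run it again with plain broth as a third addition. Heat-treated lysate is capable of boosting biofilm, so matching pegs could mean that both preparations increased attachment. Your present design cannot distinguish that from neither having an effect.

Start all three groups from one culture. Add the same volume of active lysate (P), heated lysate at a matching dilution (H), or broth (U). Measure OD600 at 24 hours, stain the pegs, and subtract sterile-peg blanks. For each independent repeat, report both 100 × (P/U − 1) and 100 × (H/U − 1).

If both values are near zero, your conclusion holds. If both are reliably positive, your original control was masking stimulation. The evidence from other systems points in different directions, so let your own H/U ratio settle whether the heated material is neutral.

The clearer broth fits either outcome, since killing free cells can accompany heavier attachment. If you do find an increase, test purified phage before attributing it to the particles themselves.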